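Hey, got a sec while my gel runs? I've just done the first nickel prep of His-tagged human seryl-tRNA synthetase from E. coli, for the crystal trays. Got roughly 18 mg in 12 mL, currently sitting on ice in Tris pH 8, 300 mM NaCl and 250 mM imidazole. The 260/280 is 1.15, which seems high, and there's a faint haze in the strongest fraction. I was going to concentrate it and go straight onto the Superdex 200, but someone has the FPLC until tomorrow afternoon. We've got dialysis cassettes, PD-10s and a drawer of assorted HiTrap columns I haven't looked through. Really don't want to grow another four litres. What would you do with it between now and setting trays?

I'd get it out of the imidazole today and hold off concentrating. A ratio of 1.15 suggests bound nucleic acid, probably RNA (clean protein is about 0.6), which the Superdex alone may not remove. The haze is probably early aggregation.

1. Spin at about 20,000 g for 10 minutes at 4 °C. Reread the supernatant against elution buffer, since haze and imidazole can distort the numbers. Keep the hazy fraction separate if it clouds again.
2. Dialyse overnight in the cold against 1 to 2 L of 20 mM Tris pH 8, 300 mM NaCl, 5% glycerol, 2 mM MgCl2 and 0.5 mM TCEP. Add Benzonase to the sample if you have it, around 50 U/mL, though salt and cold slow it.
3. Look for a HiTrap Heparin, ideally 5 mL, as heparin competes with RNA for the protein. Tomorrow, dilute a small aliquot to about 100 mM NaCl. If it stays clear, dilute the rest just before loading by syringe, then elute in 100 mM steps up to 1 M. Keep the flow-through, and pool clean fractions with a ratio of 0.7 or below.
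4. If there's no heparin or it won't bind, use a Q column, where RNA generally elutes later than protein. For stubborn RNA, rebind to nickel and wash with 1 M NaCl.
5. Concentrate in short spins, mixing between them, and run the Superdex in 20 mM Tris or HEPES pH 7.5, 200 mM NaCl, 5 mM MgCl2 and 0.5 mM TCEP. Load up to 5 mL on a 16/600 or 0.5 mL on a 10/300. Take the dimer peak, nominally 120 kDa, avoiding the void.
6. Concentrate to about 10 mg/mL, spin, and set trays fresh, both apo and with about 5 mM serine and 2 mM AMPPNP. Flash-freeze the rest in small aliquots.

Even recovering a third gives you 600 µL at that concentration, plenty for nanolitre screens.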